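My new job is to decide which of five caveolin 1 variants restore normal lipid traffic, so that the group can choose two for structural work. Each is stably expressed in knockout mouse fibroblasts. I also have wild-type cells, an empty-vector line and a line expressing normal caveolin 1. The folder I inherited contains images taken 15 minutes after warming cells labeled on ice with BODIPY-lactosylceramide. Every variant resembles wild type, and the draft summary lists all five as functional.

Before ranking anything, I need an assay in which the empty-vector line fails. At 15 minutes it probably looks like wild type too, because caveolae bud slowly and other routes likely carry most early uptake. A dead variant would pass. The sorting defect takes hours of lipid excess to show, and a longer chase after the cold pulse would add no lipid.

1. I will keep all lines in 5 µM albumin-complexed BODIPY-lactosylceramide for 3 hours at 37 °C.
2. I will wash, chase for 1 hour at 37 °C without probe, add 20 nM LysoTracker Deep Red near the end, and image live.
3. My score for each cell will be background-corrected BODIPY intensity inside the LysoTracker mask divided by whole-cell intensity. Offsetting one channel by more than a punctum's width will estimate chance overlap.
4. I will measure retained probe by flow cytometry and run cold-binding and 15-minute controls, in which the lines should match.
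5. I will compare each variant with the empty-vector and normal caveolin 1 lines, using several clones with similar expression.

Rescue should mean fewer bright lysosomal puncta, less retained probe and the return of a perinuclear pool. I need a marker before calling that pool Golgi.

Labs have had mixed results, and the supporting localization evidence is mostly qualitative. I must therefore check that my reference lines separate after loading. If they do not, I will vary concentration and time separately and hold off on ranking.

If they do, I will confirm inclusions using 5 µM unlabeled GM1 with 0.2% albumin for 3 hours, followed by 0.5 µM Nile red. Thin-layer chromatography of the probe and a cathepsin substrate should show similar metabolism and lysosomal function across lines. Then I can recommend two variants, stating that I tested rescue under lipid excess.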